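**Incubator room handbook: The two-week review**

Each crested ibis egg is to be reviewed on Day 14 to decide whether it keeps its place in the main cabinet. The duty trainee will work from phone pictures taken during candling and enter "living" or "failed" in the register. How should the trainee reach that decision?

1. Compare the blunt-end air-cell border with reference pictures, because checking vessels alone misses this strong sign. Crispness favors life.
2. Confirm the age. The border sharpens during Days 7–12, so haziness on Day 14 points toward death or infertility.
3. Note vessels and the pointed-end shadow, since an evenly dark, well-outlined shadow adds support for life.
4. Leave doubtful eggs incubating, as beginners misjudge about one in five or six. Recandle tomorrow, and enter "failed" only with supporting signs: halted growth, shifting shadows or fluid entering the air cell when tilted.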